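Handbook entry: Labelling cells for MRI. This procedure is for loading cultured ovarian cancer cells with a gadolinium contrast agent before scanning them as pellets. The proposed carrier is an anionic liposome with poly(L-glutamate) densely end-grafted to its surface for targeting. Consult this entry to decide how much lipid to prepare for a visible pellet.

1. Make fluorescent bare, grafted and layered liposomes. For layering, adsorb poly(L-arginine) and then 100-residue poly(L-glutamate). Attachment matters most: in at least one ovarian cancer line, dense grafting cuts association to about a tenth of bare, while layering raises it about tenfold.

2. Give your cells each version at 1 µg/mL lipid for 4 hours. Every new coating needs this test, because some grafts help, as lipid-anchored hyaluronan does in CD44-rich liver cancer cells.

3. Wash and read fluorescence. Subtract background using untreated cells and particle-treated wells without cells, then divide by particle brightness, so that sticky plastic or extra dye cannot pass for targeting.

4. Budget no extra lipid for coatings that match or beat bare. For the dense graft, provisionally reserve tenfold more, but try 3, 10 and 20 times the dose first, because extra lipid may not restore the signal.

5. Retain a weak graft only if it is necessary, its signal scales with dose and the cells stay viable. Otherwise, use layered liposomes when surface labelling will do, since they tend to remain outside, and bare ones when the agent must enter quickly.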